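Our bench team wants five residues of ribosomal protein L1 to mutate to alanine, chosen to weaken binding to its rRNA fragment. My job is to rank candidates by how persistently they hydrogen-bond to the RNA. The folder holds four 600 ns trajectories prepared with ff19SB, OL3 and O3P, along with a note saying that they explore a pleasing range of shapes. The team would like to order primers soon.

My ranking will mean little unless the protein stayed folded. In O3P, this force field pair can let it deteriorate within a few hundred nanoseconds, and interface hydrogen bonds can drop by roughly a tenth to a half. An important residue could then land near the bottom of my list.

Before counting anything, I'll split RMSD into protein and RNA, then look directly at loops, tails and any bound metals. A high, wide protein distribution would make those varied shapes suspect.

The occupancies themselves should come from fixed-charge runs. I'll set up four 500 ns replicas each of ff19SB/OL3 with OPC and ff14SB/OL3 with SPC/E, using matching ions and restraining structural metals. OPC also needs watching, because intricate RNA folds and interfaces can give way as runs approach microseconds. How widely that applies is uncertain, so I'll plot both kinds of contact against time.

For each setup, I'll rank bonds under strict (below 3.0 Å, above 135°) and loose (below 3.5 Å, above 120°) definitions. Residues that stay near the top in intact complexes under both setups get primers.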